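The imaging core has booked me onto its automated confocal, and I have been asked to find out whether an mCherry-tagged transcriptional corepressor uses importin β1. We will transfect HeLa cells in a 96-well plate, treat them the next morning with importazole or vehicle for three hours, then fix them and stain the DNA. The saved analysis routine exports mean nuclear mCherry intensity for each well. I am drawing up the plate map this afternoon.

Nuclear brightness depends on how much tagged protein a cell contains as well as where that protein goes. Importazole can reduce the amount present after transient transfection within a few hours, so the saved routine could score lower expression as blocked import. The cytoplasm may dim even when the block is real. I therefore need to know whether nuclei dim disproportionately.

The plate needs wells expressing a non-nuclear mCherry fusion from the same promoter. Free mCherry will not do, because it diffuses into nuclei. Each construct gets both treatments, and untransfected wells supply the autofluorescence to subtract. I will run three plates from separate transfections with fixed, unsaturated settings.

Next I will add a cytoplasmic ring to each nuclear mask, leaving a gap to limit spillover, and inspect the outlines. I must avoid a strict brightness cutoff that would discard dimmed cells. The control's nuclear reading sets my background reference, while its cytoplasmic dimming estimates the general loss.

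For each plate, I will divide drug by vehicle for nuclear intensity, do the same for cytoplasmic intensity, and divide the first result by the second. Uniform dimming cancels and leaves one. A value reproducibly below one supports impaired import, provided the control shows no matching nuclear loss. The calculation becomes unreliable if the corepressor's nuclear signal barely clears background.

I also want companion wells for whole-lysate blots of both fusions, with and without drug. Support for the abundance effect comes from a narrow set of conditions, and it does not appear in every lab. The drug could also alter turnover of one fusion alone, making my control a poor stand-in. A steep fall would send me back to test viability and try a milder or shorter treatment.

Finally, I will follow up a positive result with an importin β1 co-immunoprecipitation and images of a binding-defective mutant.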